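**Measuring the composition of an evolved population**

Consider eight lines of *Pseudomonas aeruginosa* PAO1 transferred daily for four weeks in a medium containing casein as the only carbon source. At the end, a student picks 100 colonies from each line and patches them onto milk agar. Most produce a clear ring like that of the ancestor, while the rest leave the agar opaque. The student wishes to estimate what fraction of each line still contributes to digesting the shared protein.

Counting rings can overestimate this fraction. Clearing mainly reflects the endoprotease LasB, whereas growth on casein also requires the secreted aminopeptidase PaAP. Mutants lacking RpoS clear milk but exploit their neighbours' PaAP, and may form a quarter of a population.

Every isolate should therefore be replicated onto ammonium-free M9 agar containing 0.5% sodium pyruvate and 0.5% N-acetyl-L-glutamate (NAG), the sole nitrogen source. Read growth after 24 hours at 37°C against wild-type, lasR and rpoS controls, treating marginal growth as negative. A halo without NAG growth indicates an rpoS-type cheater. Test LasR function separately on M9 with 0.1% adenosine as the sole carbon source for 48 hours. Only isolates passing all three tests are provisional cooperators.

Representatives of every class, including cooperators, then need validation. A true cheater grows poorly alone on casein but outgrows a cooperator when introduced at 1:99. The competitor should share its psdR background, since psdR mutations independently improve peptide uptake.

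The NAG test rests on limited PAO1 evidence and can miss partial mutants, so sequence rpoS in some positives as well as negatives.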